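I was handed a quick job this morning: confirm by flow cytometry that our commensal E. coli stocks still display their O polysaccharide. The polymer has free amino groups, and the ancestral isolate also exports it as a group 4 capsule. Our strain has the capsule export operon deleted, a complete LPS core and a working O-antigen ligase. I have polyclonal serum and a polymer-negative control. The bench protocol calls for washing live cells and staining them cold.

Do these need formalin before the first wash? That matters in deep-rough strains, where the polymer is loose capsule that probably washes away unless cross-linked. Ours exports no capsule and joins the polymer covalently to its complete LPS core, so the antigen will stay put, and such cells stain well live. I'll follow the bench protocol: wash, incubate with antiserum, wash, add fluorescent secondary, wash and acquire. I'll run the negative strain alongside, subtract each secondary-only mean, and report the result as surface O antigen.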